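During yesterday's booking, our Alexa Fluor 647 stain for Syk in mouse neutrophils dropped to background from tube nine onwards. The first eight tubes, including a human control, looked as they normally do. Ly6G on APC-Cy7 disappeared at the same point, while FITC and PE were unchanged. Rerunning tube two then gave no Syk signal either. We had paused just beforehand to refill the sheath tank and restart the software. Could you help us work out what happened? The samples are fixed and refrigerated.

You most likely lost the red laser signal during the pause. Alexa Fluor 647 and APC-Cy7 both need that laser, whereas FITC and PE don't, and tube two failing on rerun points to the instrument. Your samples are probably fine.

My first suspect is that the restart left the laser off or loaded a different configuration or laser delay. Next is air in the sheath filter or a poorly sealed tank, which changes the flow speed so that red signals miss their timing window. A failed laser is less likely.

Compare the voltages and delays recorded in the files for tubes eight and nine, and check that the laser is enabled and warmed up. Then reseat the tank lid, bleed the filter, prime and run QC beads. If the red signal is still missing, ask the facility to widen the window extension or recalibrate the delay. Recovery means it was timing, while no signal at any delay calls for an engineer to check power and alignment. Tell them today, as other bookings may be affected.

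Once the beads pass, confirm with tube two, then reacquire the whole set with compensation controls, on another cytometer if necessary. Keep the tubes dark, in buffer without fixative, and aim for today or tomorrow, because APC-Cy7 degrades and spills increasingly into the Syk channel.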